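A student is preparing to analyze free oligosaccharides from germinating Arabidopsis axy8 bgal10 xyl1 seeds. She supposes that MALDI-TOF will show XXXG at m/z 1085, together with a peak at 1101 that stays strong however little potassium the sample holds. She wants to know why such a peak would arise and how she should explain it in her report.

Question 1. What could give 1101 without potassium?

Answer. Extracts of these seeds contain XXXG with an additional oxygen bound to a glucose. Its sodium adduct (1101.333) lies too near the potassium adduct of unaltered XXXG (1101.312) for routine MALDI-TOF to distinguish, so the customary potassium label is unsafe.

Question 2. Why is this compound there?

Answer. The oligosaccharide builds up because the α-xylosidase XYL1 is missing, and it does so with or without active AXY8 and BGAL10. The source of the oxygen remains unresolved. An oxidase in the seed is one possibility, and a reaction during extraction is another.

Question 3. What should she do before writing?

Answer. She should run high-resolution negative-mode LC-MS, look for both 1061.341 and 1077.336, and fragment the latter. A 941 product, formed by losing 136 Da in place of 120, marks the oxidized sugar. She should also grind wild-type tissue with added unmodified XXXG to test her handling. If the fragments match, she should report oxidized XXXG in the extract, give the control result, and attribute only the accumulation to loss of XYL1.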